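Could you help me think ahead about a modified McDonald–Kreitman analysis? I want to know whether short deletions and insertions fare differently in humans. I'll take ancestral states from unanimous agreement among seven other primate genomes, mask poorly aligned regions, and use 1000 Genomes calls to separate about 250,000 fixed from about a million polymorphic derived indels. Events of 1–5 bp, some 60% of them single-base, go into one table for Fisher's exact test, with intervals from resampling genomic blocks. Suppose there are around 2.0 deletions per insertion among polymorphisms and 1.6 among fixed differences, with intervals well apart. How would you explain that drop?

Let's treat polymorphisms as variants entering a filter and fixed differences as those that got through. If both types passed equally well, the ratio would stay at 2.0, however much more often deletions arise. We get 1.6/2.0, or 0.8.

Could pooling lengths produce that? Suppose, for illustration, that single-base events have a ratio of 1.5 and longer ones 3.0. A 60:40 mixture gives us nearly 2.0. To reach 1.6 through composition alone, fixed events would need to be about 90% single-base. That is an enormous shift for events spanning only 1–5 bp, so mixing is unlikely to explain the drop. Splitting the table by length will show whether its size varies.

Could we be mislabelling ancestral states? Recurrent slippage can make a deletion look like an insertion, but we would need about one fixed deletion in thirteen flipped, beyond any error among polymorphisms. Unanimity across seven primates and masking poor alignments make that unlikely overall, though homopolymers remain the weakest sites.

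We would therefore read the drop as polymorphic deletions being about 20% less likely to contribute to fixed differences than insertions, assuming a stable mutation spectrum. The likeliest explanation is stronger purifying selection against deletions: mildly harmful ones segregate for a while but seldom fix. The table measures only relative success, so it cannot by itself exclude a fixation advantage for insertions, including biased gene conversion. If purifying selection is responsible, we should also see deletions skewed towards lower frequencies, especially in conserved sequence.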